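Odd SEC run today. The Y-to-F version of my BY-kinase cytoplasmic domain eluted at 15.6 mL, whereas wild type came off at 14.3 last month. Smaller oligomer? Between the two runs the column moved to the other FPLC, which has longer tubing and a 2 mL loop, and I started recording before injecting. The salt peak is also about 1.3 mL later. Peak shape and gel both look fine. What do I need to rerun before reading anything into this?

There's no sign of a smaller oligomer here. The salt peak moved by the same 1.3 mL, so your corrected elution is about 14.3 mL, matching wild type. The earlier recording start and different plumbing account for that kind of offset.

1. Re-zero today's trace at the injection mark and compare the distance between protein and salt peaks in both runs. That needs no rerun.
2. If you want a figure or a claim about oligomeric state, run wild type and mutant back to back on the current FPLC with the same buffer, concentration and injection volume, ideally from a 100 to 500 µL loop.

Rerun standards only if you need an apparent mass, since the old calibration won't transfer directly. Otherwise, carry on with the prep.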